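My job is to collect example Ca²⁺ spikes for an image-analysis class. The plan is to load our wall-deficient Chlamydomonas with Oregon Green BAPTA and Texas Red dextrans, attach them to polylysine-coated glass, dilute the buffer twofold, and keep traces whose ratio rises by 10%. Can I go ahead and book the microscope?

Swimming would spoil the traces, but these cells will be stuck down. The real gamble is expecting a normal response from a cell with a piece missing. What looks like packaging can be part of the sensing apparatus, and losing it can alter a cell more widely.

In this alga, wall-deficient strains seem not to spike under hypo-osmotic shock, although they can respond to salt more readily than walled ones. Few strains have been examined, and a sensory role for the wall is only a suggestion. Still, I would probably come home with flat lines and blame the loading. Two facts about the assay make matters worse: halving the buffer strength doesn't trigger spikes, and real ones average only about 6%.

So I'll rewrite the plan before booking. I need a walled wild type, in which half or more of the cells should respond, and a rapid switch to deionized water with 50 µM CaCl₂. I'll film at 3-5 frames per second and keep events exceeding 1.03 times baseline for two consecutive frames.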